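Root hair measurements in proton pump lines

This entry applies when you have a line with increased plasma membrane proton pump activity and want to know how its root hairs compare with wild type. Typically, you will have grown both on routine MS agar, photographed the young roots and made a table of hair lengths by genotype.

1. Prepare two media, one with the standard 0.5 g/L MES and one with 10 mM (1.95 g/L anhydrous). Activated roots acidify standard medium enough to shorten their own hairs, so a line that looks shorter there can be longer with stronger buffer.
2. Bring both to pH 5.7 with KOH and consider equalising potassium, because the stronger buffer needs more alkali and activated lines tolerate high potassium poorly.
3. Sow every genotype on each medium. Either medium alone hides how the ranking depends on buffering.
4. Include wild type on plates ranging from pH 5.7 to 5.0, to see what acidity does by itself.
5. Image at one age, about three days, and score several hundred hairs per group. Use seedling or plate means, since neighbouring hairs are not independent.
6. Subtract wild-type from mutant length on each medium and test the genotype-by-buffer interaction. A deficit lost or reversed at 10 mM implicates acidified medium.
7. Check for remaining acidification, as the best MES concentration is unknown. If you raise it, confirm that wild type stays healthy.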